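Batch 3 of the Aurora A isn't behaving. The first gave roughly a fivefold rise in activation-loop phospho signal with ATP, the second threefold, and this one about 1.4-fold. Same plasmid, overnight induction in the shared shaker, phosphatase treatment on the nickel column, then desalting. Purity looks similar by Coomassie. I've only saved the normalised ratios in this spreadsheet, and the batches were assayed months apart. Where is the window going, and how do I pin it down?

My best bet is a rising baseline. Aurora A autophosphorylates Thr288 in E. coli, so incomplete phosphatase treatment leaves little for ATP to add. Ratios alone cannot distinguish that from a falling maximum or a drifting assay.

Run all surviving batches on one blot at equal loading, each without ATP, with ATP, and after fresh lambda phosphatase treatment. Probe for pThr288 and total kinase, avoid saturation, and save the raw intensities. Older aliquots may have lost activity, so look for the original images too.

If batch 3 starts high and phosphatase lowers it, treatment was incomplete, perhaps from ageing enzyme or a higher yield overloading it. Repeat in solution with fresh lambda phosphatase and 1 mM MnCl2 for 30 to 60 minutes at 30 °C, then repurify. Coexpressing lambda phosphatase is the lasting fix.

If it starts low and stays low, suspect phosphatase carryover, since desalting does not remove proteins. Adding 1 mM activated orthovanadate should help if you used lambda. If that fails, check peptide activity and gel filtration for inactive or aggregated kinase, and log the shaker temperature next time.

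If all batches now look poor, replace the ATP and antibody first. For future preps, fix the ratio of phosphatase to kinase and freeze single-use reference aliquots to run on every blot.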